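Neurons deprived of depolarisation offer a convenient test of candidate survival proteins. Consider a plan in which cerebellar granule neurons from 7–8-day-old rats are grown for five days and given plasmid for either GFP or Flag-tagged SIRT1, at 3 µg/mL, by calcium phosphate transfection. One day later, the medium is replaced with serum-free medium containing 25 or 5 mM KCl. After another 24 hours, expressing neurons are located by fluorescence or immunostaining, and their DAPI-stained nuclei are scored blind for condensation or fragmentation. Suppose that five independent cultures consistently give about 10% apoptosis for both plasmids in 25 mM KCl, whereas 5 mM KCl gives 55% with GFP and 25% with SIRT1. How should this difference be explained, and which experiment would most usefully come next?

Lowering KCl removes the calcium-dependent survival signal, raising apoptosis by 45 percentage points with GFP but only 15 with SIRT1. Toxicity from GFP could exaggerate this gap, but equal death in 25 mM KCl argues against it, and 55% is an ordinary response to a day of deprivation.

Dying neurons might also lose Flag staining more readily than GFP fluorescence and escape counting. To turn 55% into 25%, however, roughly three quarters of the apoptotic SIRT1 neurons would have to vanish selectively. That is unlikely, and counting positive cells per field would check it.

The more tempting error is to credit deacetylation of targets such as p53 or FOXO. Overexpression increases both the enzyme's activity and its capacity to bind partners, and this comparison cannot separate the two.

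The difference is best explained as real protection by SIRT1 over 24 hours, with the mechanism still open. The most useful next experiment is to compare wild-type SIRT1 with a catalytically inactive mutant, such as human H363Y, at matched expression and nuclear localisation in both media, with EX-527 as a supporting test. A return to about 55% apoptosis would implicate deacetylase activity, whereas continued protection near 25% would indicate a non-catalytic function.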